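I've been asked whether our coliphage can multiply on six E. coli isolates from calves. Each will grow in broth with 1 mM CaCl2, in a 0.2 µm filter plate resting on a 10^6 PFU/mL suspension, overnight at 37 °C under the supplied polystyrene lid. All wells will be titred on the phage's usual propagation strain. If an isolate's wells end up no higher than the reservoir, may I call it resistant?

The obvious objection is that farm isolates may make poor lawns, but all the counting is on the propagation strain, so that doesn't arise.

I'm less comfortable reading a low yield as biology when the culture vessel is open to air on top and porous underneath. Liquid can leave such a vessel even while it touches a bath, probably as vapour, by seeping down to the bath's level, or both.

Here the supplied lid leaves a gap over every well. I might have guessed that losing water would concentrate the phage, or draw more in, but in this arrangement loosely lidded broth gives lower titres than sealed broth. That is known for just one phage-host pair, so I can't put a size on it for mine. Still, an isolate that amplifies weakly could fall to the reservoir's level, and I'd wrongly list it as resistant. Soft agar would be no escape, as it can yield nothing under a lid.

I'll seal all the wells with adhesive PCR film, working round each rim and sparing the membranes, then set the plate in a lidded tray closed with Parafilm. Cutting off ventilation doesn't stop entry or enrichment. I'll add host-free wells, which should give a well-to-reservoir ratio near one, and wells of the propagation strain, which should give far more. Only when those behave, volumes are unchanged and the isolate grows under film will I take its ratio of one or less as no detectable multiplication.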